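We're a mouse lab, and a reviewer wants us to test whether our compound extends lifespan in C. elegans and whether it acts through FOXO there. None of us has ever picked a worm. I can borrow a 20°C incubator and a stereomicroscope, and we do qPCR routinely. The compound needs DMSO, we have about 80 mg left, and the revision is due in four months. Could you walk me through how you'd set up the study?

Compare vehicle and compound in wild-type N2 and daf-16(mu86), the FOXO null. Four months allows a pilot and three overlapping, month-long replicates. Order both now from the Caenorhabditis Genetics Center, with long-lived daf-2(e1370) as a positive control and OP50 bacteria as food. Buy ready-poured NGM plates and spend an afternoon learning picking in a worm lab.

Pilot 10, 30 and 100 µM, with DMSO matched at 0.1 to 0.2%. Dose small plates individually: at molecular weight 400, a 4 mL plate at 100 µM takes 0.16 mg, so you have about 500. Use killed bacteria to limit drug metabolism.

Synchronise by timed egg laying and start treatment at L4, the last larval stage. At your best dose, use 100 worms per group across four plates at 20°C. Adding 50 µM FUdR blocks progeny and allows weekly transfers, but can affect lifespan, so run one replicate without it, transferring daily during reproduction.

Score blind every two days, counting worms unresponsive to touch as dead and censoring those lost, ruptured or with internal hatching. Use log-rank tests and a Cox genotype-by-treatment interaction.

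Extension that disappears in daf-16 supports FOXO dependence. Add sod-3 and mtl-1 qPCR on DNase-treated RNA from day 2 adults as evidence of activation. Longevity can require DAF-16 without these two rising, so if they stay flat, check whether repressed targets such as dod-24 and dod-17 fall with treatment in N2 but not in the null. If only daf-2 lives longer, you have a credible negative result to report.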